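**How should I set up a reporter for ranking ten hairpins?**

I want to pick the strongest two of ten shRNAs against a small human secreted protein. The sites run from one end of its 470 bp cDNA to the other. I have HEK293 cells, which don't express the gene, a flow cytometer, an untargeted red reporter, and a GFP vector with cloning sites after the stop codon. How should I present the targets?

**Best answer.** People often fret about competition from the endogenous message, but your cells don't make any. What made me pause was "from one end to the other", since candidates measured in different positions can be rewarded for position instead of merit. With 1.5–3 kb behind GFP, knockdown can read low, and far-off sites tend to suffer more. The cure there is to divide the target into pieces of roughly 400–650 bp.

That problem needs a long insert, though, and your entire cDNA is already the size of one such piece.

Clone all 470 bp in the sense orientation and use that single reporter for all ten hairpins. Include the red plasmid, with empty-vector and non-targeting controls, and read at 48 hours. Normalise green to red, and take the two strongest that leave red near its control level, ideally with knockdown above about 75%.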